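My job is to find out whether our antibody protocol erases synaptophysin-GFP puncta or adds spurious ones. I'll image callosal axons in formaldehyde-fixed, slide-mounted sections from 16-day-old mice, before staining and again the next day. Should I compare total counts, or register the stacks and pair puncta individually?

Pairing makes every leftover an event, and that gives me pause, since misassigned ordinary objects can pass for novelties. Plant DNA reads aligned to the wrong repeat produce false variants that way. In living cortex of this age, even large puncta move, split and merge within minutes, so daily pairing exaggerates turnover. There I'd use net density, and track only in fast movies.

But that takes living axons, and mine will be fixed before the first image. Transport has stopped and the proteins are crosslinked, so no punctum can crawl to a new position overnight. Totals would just let erased and added spots cancel, hiding what I need to see. I'll register the stacks, pair by position, and report losses and gains separately.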